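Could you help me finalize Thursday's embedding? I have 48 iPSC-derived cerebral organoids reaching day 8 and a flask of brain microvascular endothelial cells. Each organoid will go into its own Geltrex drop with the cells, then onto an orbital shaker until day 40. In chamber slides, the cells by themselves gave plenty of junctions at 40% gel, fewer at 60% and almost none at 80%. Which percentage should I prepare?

Junction counts in gel alone describe an environment that your cells will eventually leave. The drop breaks down while the organoid enlarges, bringing them onto tissue where they can connect and invade. A gel that looks barren on a slide can still deliver them well.

Prepare 80%. It supports networks on organoids and tolerates handling, whereas 60% gives more branching but tears easily.

For 48 drops, combine 960 µL of Geltrex on ice with 240 µL of cells at 10 million per mL, scaling up slightly for pipetting losses. Embed in 25 µL portions on dimpled Parafilm, allow 30 minutes at 37°C, and rinse into anti-adherence-treated six-well plates. Use endothelial and organoid media at 1:7 with 50 ng/mL VEGF. Give three stationary days in expansion medium, then move to maturation medium and roughly 85 rpm, feeding every three to four days.

The stability boundary is only loosely known. Try a few organoids at neighboring percentages with the same cell density, and compare drop survival, CD31 networks and ingrowth before accepting anything softer.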